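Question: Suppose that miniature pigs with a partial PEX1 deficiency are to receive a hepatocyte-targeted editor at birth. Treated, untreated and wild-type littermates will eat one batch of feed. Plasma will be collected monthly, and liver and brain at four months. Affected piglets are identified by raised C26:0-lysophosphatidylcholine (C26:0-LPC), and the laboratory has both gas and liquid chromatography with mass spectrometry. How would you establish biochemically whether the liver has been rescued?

Model answer: Dietary differences could confound lipid comparisons, but all groups share their feed. The harder issue is that one organ is repaired, while the candidate markers belong to pools filled and emptied in different places. Each responds according to its own inputs and losses. Even two assays of the same fatty acid can disagree if one sums all its forms and the other isolates a scarce one.

Total C26:0 is such a sum, and C26:0-LPC such a scarce form. In Pex1 mice, the hepatic total approaches wild type after liver correction, yet the LPC stays at untreated levels for months in both liver and plasma. Its persistence is unexplained and can only be suspected in pigs, but adopting the diagnostic marker as the endpoint risks a false verdict of failure.

I would therefore make a provisional prediction for each pool. Phytanic and pristanic acids come from food and should normalize in liver and plasma. C27 bile acid intermediates arise in the liver and should normalize there. C26:0 is largely made within the body's tissues, so its total should fall strongly in liver, mildly in plasma and not at all in brain. C26:0-LPC may not fall anywhere.

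I would base efficacy on the dietary acids, the intermediates and total hepatic C26:0, supported by editing and histology. For each marker that separates the controls, I would calculate (untreated − treated) / (untreated − wild type), with a confidence interval. Scoring C26:0-LPC separately in the same livers would show whether it persists in pigs too.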